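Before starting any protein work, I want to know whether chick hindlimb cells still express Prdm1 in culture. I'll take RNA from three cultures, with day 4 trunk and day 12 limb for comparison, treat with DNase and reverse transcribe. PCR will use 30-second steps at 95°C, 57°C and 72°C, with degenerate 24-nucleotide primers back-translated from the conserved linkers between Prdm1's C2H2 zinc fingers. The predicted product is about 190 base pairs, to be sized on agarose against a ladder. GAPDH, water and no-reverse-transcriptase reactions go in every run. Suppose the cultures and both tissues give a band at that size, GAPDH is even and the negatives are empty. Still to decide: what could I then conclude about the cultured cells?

The linkers are the problem: their TGEKP-type sequence is shared by hundreds of C2H2 proteins, and degenerate primers will recognise many of those transcripts. Fingers repeat every 28 residues, or 84 base pairs, so primers two repeats apart give about 190 base pairs from many different genes. Size therefore cannot identify Prdm1, and almost any cell could give this band. GAPDH and the empty negatives only support its coming from RNA.

I could conclude that the cultures express some zinc-finger transcripts, leaving Prdm1 unresolved. I'll redesign with exact chicken Prdm1 primers outside the fingers, spanning an intron, and sequence the product before starting protein work.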